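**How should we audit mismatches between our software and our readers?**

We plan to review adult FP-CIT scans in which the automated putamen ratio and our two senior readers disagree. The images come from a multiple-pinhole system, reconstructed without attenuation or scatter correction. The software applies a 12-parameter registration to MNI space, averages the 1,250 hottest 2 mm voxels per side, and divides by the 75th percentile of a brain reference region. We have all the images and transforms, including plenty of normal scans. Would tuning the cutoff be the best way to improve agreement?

**Best answer**

Tuning the cutoff is the usual move, but it leaves a head-size bias in place. With a fixed voxel count, smaller heads get higher ratios, so mild loss in a small head can pass as normal. Shifting one threshold for everybody can't remove that trend.

Recalculate the ratios before you review the mismatches:

1. From each transform A, mapping native to template millimeters, take DET = |det(A[:3,:3])|. Smaller heads must give larger values, and most should fall between 0.9 and 2.0.
2. Within generous putamen masks of about 57 ml each, average the hottest round(1,250 × DET^0.6) voxels.
3. Divide by your reference uptake, subtract one, and keep the lower side.
4. Derive new normal limits and a new cutoff. Normal ratios will drop by about 10%, but don't assume that the cutoff drops equally.

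On images like yours, this removes just over half of the slope. Expect modestly better agreement with your readers, with higher sensitivity and slightly lower specificity. Then take the cases that still disagree to your review meeting.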